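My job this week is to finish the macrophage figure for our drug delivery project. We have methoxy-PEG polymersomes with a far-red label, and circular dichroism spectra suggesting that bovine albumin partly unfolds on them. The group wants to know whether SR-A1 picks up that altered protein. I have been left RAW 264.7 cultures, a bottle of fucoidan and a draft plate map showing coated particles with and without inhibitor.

The map is missing half its wells. Saturating fucoidan can make these cells take up more polymersomes even with no protein attached. If it also blocks albumin recognition, the effects could cancel and I would wrongly dismiss the receptor.

I will therefore mirror every coated well with a bare one, washing the cells and omitting serum so that bare particles acquire no coat. Both sets get a fucoidan titration including vehicle and 2.5 mg/mL, with 30 minutes of pretreatment and two hours of uptake. A low-dose negative would tell me little.

For each biological replicate, I will remove cell-only background and divide treated by vehicle median fluorescence. Then I will test whether coating changes the fucoidan effect on the log scale.

Bare going up and coated going down would support recognition. Bare going up with coated unchanged could mean masked blockade, whereas parallel increases would offer no support. The enhancement is thinly documented and has no established correction factor, so I need my own measurement. I will also check viability and surface SR-A1, then confirm by knockdown.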